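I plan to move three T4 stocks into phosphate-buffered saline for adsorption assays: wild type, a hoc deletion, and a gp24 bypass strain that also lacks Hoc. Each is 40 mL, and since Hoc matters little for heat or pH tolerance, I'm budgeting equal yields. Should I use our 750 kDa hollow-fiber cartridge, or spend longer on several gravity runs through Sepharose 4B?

Most people would ask whether phage will escape through the membrane, but T4 is far too large for a 750 kDa cutoff.

I'd look instead at your equal yields, which carry a verdict from tests in still liquid over to a process with mechanical load. A part can seem dispensable simply because the test never calls on it. On ordinary plates, Aspergillus niger mutants unable to make resting bodies resemble their parent, which makes essentially none there either. It takes a detergent in a suitable agar, acting by an unknown mechanism, to separate them.

Heat and pH tests are your ordinary plates, and pumping is the condition they omit. Hoc may brace the head against flow, so you could overestimate your yield and be left short of phage.

The strain at risk is the one lacking both gp24 and Hoc. The evidence is thin, but it can lose infectivity in hollow fiber even below 0.7 bar. Take the Sepharose route for it: equilibrate with your saline, split the stock across runs and collect the void-volume peak. Adsorption assays often tolerate the dilution. If you later need the cartridge, first pilot an aliquot beside wild type, with an unpumped control, and compare titer times volume before and after. Commit the rest only when repeated pilots return enough infectious phage.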